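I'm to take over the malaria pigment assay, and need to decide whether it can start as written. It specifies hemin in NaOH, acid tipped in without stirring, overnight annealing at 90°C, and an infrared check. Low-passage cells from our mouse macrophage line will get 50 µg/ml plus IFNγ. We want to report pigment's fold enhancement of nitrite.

This fixes how much solid goes in, but nothing fixes how finely divided it is. Tiny particles have more surface per microgram, which can make the same substance a stronger stimulus.

Fast acid, no stirring and high heat all favour nanocrystal aggregates, and the spectrum would look fine regardless. I'd expect to report about threefold where parasite-sized synthetic crystals give twofold, with surface area the probable culprit.

I need crystals of verified size before starting. I'll stir while dissolving and while dripping in acid over 20 minutes to pH 4, then anneal without stirring at 70°C for 18 hours. Unless scanning electron microscopy shows uniform 0.8–1.0 µm crystals, I'll remake them. I mustn't call threefold an overestimate of natural pigment, though, since that can beat acid-precipitated preparations. I'll request some and run it beside the new batch at equal heme.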